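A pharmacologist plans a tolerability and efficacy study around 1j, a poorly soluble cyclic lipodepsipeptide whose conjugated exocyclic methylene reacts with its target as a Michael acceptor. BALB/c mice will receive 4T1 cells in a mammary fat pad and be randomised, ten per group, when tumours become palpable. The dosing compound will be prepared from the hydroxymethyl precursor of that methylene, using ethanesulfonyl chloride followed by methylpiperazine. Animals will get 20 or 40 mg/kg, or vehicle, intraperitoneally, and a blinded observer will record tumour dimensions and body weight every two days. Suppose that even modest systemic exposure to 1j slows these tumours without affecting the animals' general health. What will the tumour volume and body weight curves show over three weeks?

Let's start with what goes into the syringe. Ethanesulfonyl chloride turns the hydroxymethyl group into a sulfonate, which can eliminate to give 1j. But methylpiperazine is a good nucleophile as well as a base, so it can displace the sulfonate or add to the new methylene. Either way, we expect the methylpiperazine adduct, a more soluble compound with its Michael acceptor masked.

Could that leave us dosing something inactive? It would if the amine stayed on. However, the neighbouring proton is activated through the conjugated carbonyl system, and the amine is partly protonated at physiological pH, so retro-Michael elimination can regenerate 1j. Dilution in the animal discourages re-addition. To lose efficacy, release would have to be so slow relative to clearance that we missed even modest exposure. We don't know the rate, but with repeated doses of 20 or 40 mg/kg, that seems the less likely outcome. A plasma incubation followed by LC-MS would check it.

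What else might these reagents do? Excess amine could open the ester, and leftover sulfonyl chloride or alkyl sulfonate could irritate the peritoneum. Ordinary purification and an identity check deal with those. The methylpiperazine released in the mouse amounts to roughly 3 to 6 mg/kg at most, which is unlikely to affect weight or tumour growth.

So we expect the tumour curves to start together and separate over the first week or two. Vehicle tumours should grow steeply, while both treated groups grow more slowly and finish smaller at three weeks. The 40 mg/kg group will probably be lowest, although the doses may overlap, and we have no reason to predict regression. Body weights should stay steady or rise slightly, with no treatment-related loss. We would report this as the effect of a prodrug of 1j.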